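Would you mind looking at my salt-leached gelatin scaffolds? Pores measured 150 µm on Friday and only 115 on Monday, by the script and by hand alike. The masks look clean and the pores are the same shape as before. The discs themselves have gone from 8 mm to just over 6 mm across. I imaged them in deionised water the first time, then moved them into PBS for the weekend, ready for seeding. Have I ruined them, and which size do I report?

You almost certainly haven't ruined them. Gelatin swells in deionised water and contracts in PBS because salt screens its charges. Your discs and pores both shrank by about 23%, with pore shape preserved, which fits uniform, normally reversible deswelling.

Report 115 µm, stating that it was measured in PBS and at what temperature, since that is closer to what cells will encounter.

Before seeding:

1. Equilibrate the discs overnight in culture medium at 37 °C, trying a spare first to confirm the crosslinking holds.
2. Check that the diameter has settled, then remeasure the pores. If they shift, report that value.
3. If you need 150 µm in future, use salt about 1.3 times coarser, and punch discs after equilibration so they fit your wells.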